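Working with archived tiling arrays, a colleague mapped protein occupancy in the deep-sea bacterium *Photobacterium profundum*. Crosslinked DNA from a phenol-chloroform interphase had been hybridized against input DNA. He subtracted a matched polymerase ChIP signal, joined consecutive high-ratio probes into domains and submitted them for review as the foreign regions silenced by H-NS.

The search needs to include runs of low-ratio probes. Extraction can deplete silencer-bound DNA, whichever instrument reads it afterward. In the related *Vibrio cholerae*, AT-rich H-NS regions often read low, and high regions favor GC-richer metabolic genes.

Flip the centered log ratios, derive a new threshold and segment again. Retain troughs only if they are transcriptionally quiet, have reliable input signal and appear before polymerase subtraction, which can manufacture dips. Report both sets, and use known silenced islands or H-NS ChIP to settle this organism's still uncertain sign.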